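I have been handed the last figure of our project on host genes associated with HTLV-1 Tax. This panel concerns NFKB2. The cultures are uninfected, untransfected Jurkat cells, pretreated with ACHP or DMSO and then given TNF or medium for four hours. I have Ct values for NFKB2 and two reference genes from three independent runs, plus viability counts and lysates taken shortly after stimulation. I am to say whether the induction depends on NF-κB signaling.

My first question is whether the drug could have taken away the stimulus. That is a real concern when Tax drives a gene in T cells, because NF-κB activity helps stabilize Tax protein. An inhibitor, dominant-negative IκBα or an NF-κB-defective mutant can each leave less Tax behind, even with a constitutive promoter and normal message. Findings differ among groups, so anyone doing that experiment should blot for Tax and, if it falls, compare conditions at matching protein levels.

These cells, however, are uninfected and untransfected. They contain no Tax, and the stimulus is TNF pipetted in at a fixed dose. The ordinary analysis will do.

1. I will check that viability and both reference genes hold steady across the four conditions, since sick cells could lose induction nonspecifically.
2. I will blot the early lysates for IκBα. TNF should trigger its degradation, and ACHP should hinder that if the drug worked.
3. I will average technical wells and subtract the mean reference Ct from the NFKB2 Ct to get ΔCt.
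4. Within each run, I will subtract the medium ΔCt from the TNF ΔCt, separately for DMSO and ACHP. This gives ΔΔCt, and fold induction is 2^(−ΔΔCt), provided that amplification is close to fully efficient.
5. I will compare the two ΔΔCt values, paired by run, and report their difference with a confidence interval. I will also show any effect of ACHP on resting expression.

If the drug worked, the cells stayed healthy and induction shrank, I will write that the TNF response of NFKB2 is sensitive to IKK2 inhibition, supporting NF-κB dependence. The legend will mention that this rests on one compound, which could have other targets.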